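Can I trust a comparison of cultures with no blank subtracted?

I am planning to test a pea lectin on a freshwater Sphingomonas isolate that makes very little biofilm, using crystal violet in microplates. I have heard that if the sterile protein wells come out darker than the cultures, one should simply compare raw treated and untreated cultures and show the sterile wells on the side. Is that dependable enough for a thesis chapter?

Use the direct comparison if your sterile wells outstain their cultures, and present it as a test of staining. It does that job adequately, though I would not promise that it gets closer to the true amount of biofilm than another treatment of background would.

The case against subtracting such wells is firm. When PLL lectins are added to Photorhabdus laumondii TT01, another poor biofilm former, sterile medium with protein holds more dye than culture with protein. Subtraction then yields a negative quantity of biofilm. Where the protein blank also tops the buffer blank, it creates apparent inhibition between cultures that stain alike. That experience concerns one lectin family and one strain, so let your own plate decide whether it applies to Sphingomonas.

1. Prepare cultures with lectin and cultures with the same volume of lectin buffer.
2. On that plate, add sterile medium with the same lectin dose and sterile medium with buffer. Allow three or more wells for all four groups.
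3. Keep incubation, washing and staining identical throughout.
4. Before any arithmetic, check each sterile group against the corresponding culture. This is the deciding step. If either is clearly higher, reject it as a blank, and do not subtract it and then replace the negatives with zeros.
5. Calculate the mean raw absorbance of lectin cultures minus that of buffer cultures, with its uncertainty.
6. Display both sterile groups next to the cultures as an interference control.

Should the cultures be indistinguishable, write that the lectin caused no detectable change in staining. With so little biofilm, a modest real effect could escape notice, and "no effect on biofilm" would overstate the result.

For your chapter, run all four groups and specify now that a failed check at step 4 makes the unsubtracted comparison your main analysis.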